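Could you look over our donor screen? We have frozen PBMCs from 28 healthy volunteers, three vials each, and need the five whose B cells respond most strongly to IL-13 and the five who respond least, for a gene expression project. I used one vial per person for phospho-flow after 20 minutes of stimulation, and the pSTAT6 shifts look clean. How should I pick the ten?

The usual choice is to sort by pSTAT6, but that could put poor responders in your top five. People express differing amounts of IL-13Rα1-LOR1a, a truncated receptor that supports STAT6 phosphorylation while opposing later gene induction. Surface staining detects it along with the full-length form.

Use your second vials to measure a later response.

1. Purify B cells by negative selection and culture each sample with and without 20 ng/mL IL-13.
2. At 24 hours, stain for viability, CD19 and CD23.
3. Rank on the CD23-positive percentage of live B cells with IL-13 minus that in the untreated well. Freshly isolated cells are a poor baseline because their CD23 varies and drops quickly in culture.

Pilot dose and timing on a few samples first, lowering the dose if almost every cell turns positive. Confirm your ten with the third vials.

Keep your phospho-flow as a secondary measurement. Donor evidence for this mismatch is limited, so plot the two readouts together to see how much it affects your volunteers. Where they disagree, choose by CD23.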